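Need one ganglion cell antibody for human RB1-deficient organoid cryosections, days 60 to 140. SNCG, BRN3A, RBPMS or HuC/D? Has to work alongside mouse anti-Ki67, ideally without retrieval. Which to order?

Order a guinea pig anti-RBPMS; PhosphoSolutions makes a widely used one. It is the best compromise for ganglion cell specificity across that window, usually works without retrieval, and its cytoplasmic signal is easy to score against nuclear Ki67. Their rabbit version also works, but guinea pig keeps rabbit free for CRX.

Fix in 4% paraformaldehyde for 20 to 30 minutes, block sections in 5% donkey serum with 0.3% Triton, and start at 1:500 overnight at 4°C together with the Ki67. Use cross-adsorbed secondaries. If staining is weak, try 1:200 before resorting to ten minutes of hot citrate at pH 6, which also suits Ki67.

BRN3A is my second choice, particularly for automated nuclear counts, but it misses some ganglion cells and the common monoclonal is mouse. HuC/D is also usually mouse and labels amacrine and horizontal cells. SNCG shows axons nicely, but proliferating cone precursors can express it after RB1 loss, and possibly HuC/D too, so ganglion cells can appear to multiply while their share falls.

RBPMS needs checking for the same problem, so include CRX on every counting section, confirming that it labels those precursors. Count only RBPMS-positive, CRX-negative cells, and tally double positives separately. Check any remaining Ki67-positive candidates in confocal stacks, and with VSX2 for progenitors, before calling them dividing ganglion cells.

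Include a day 60 wild-type section in every run. Ganglion cells normally dwindle in organoids, so a nearly empty day 140 section may be real.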